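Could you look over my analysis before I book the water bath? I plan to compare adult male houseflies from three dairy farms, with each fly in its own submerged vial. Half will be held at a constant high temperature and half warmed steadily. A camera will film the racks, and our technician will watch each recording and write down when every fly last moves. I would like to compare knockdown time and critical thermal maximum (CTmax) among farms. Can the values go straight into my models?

Yes, they can. Extra checking is needed when software times the last movement. For houseflies in submerged vials, it puts knockdown earlier than an observer does under constant heat, yet gives a higher CTmax on ramps with the same noise threshold, so each assay needs its own comparison with manual scores. Your technician is reading every endpoint by eye, which leaves no tracking bias to correct. Convert the ramp times to temperatures, fit one model for knockdown time and another for CTmax, and compare the farms as planned.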